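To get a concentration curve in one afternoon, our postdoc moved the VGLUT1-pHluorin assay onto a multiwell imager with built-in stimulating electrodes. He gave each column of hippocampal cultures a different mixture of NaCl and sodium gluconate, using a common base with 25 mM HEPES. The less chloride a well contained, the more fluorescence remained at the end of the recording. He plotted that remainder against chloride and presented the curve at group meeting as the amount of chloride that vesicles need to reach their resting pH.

The curve may hold only for this base solution. As chloride becomes scarce, the buffer enclosed in recycling vesicles starts to govern their final pH. Using equal HEPES across the plate leaves that dependence untested, and adding more gluconate mixtures would not expose it.

The next plate should carry both a gluconate series and a methanesulfonate series, each at 5 and 25 mM HEPES, with full-chloride wells throughout. He should add solutions shortly before each read, exclude boutons that take up luminal VGAT antibody, normalise from baseline to stimulus end, and fit exponentials with unconstrained plateaus.

Rates need fast perfusion, probably on the microscope. There he should deliver MES saline at pH 5.25 as stimulation stops and fit the protected signal at roughly 5 Hz, using unstimulated quenches to assess background and mixing.

If the remainder disappears with less HEPES or with methanesulfonate, and slowing persists, he should plot acidification rate against chloride. A remainder in every series would point him towards retrieval, free calcium or a true requirement. The buffering explanation has little direct testing behind it, and this plate will check it.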